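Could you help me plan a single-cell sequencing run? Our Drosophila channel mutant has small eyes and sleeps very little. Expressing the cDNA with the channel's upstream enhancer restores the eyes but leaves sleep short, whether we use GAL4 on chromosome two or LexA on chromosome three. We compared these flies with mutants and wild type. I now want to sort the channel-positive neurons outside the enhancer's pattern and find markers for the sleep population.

Hold the sort, because you may be discarding the sleep neurons. Both drivers contain the same enhancer fragment, which could itself shorten sleep and conceal rescue while sparing the eyes. Record sleep in otherwise normal flies carrying each driver without an effector, at the rescue copy number, against matched driverless flies. Then repeat the rescue without that fragment, using an unrelated driver that covers the same neurons and is harmless alone. If sleep returns, sequence its channel-positive cells. Looking outside makes sense if the original drivers are harmless and rescue still fails.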